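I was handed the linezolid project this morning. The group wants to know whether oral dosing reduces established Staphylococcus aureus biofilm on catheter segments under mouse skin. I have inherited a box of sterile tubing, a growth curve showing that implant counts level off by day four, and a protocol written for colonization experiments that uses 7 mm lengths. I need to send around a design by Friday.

First I need to think about how linezolid would reach the bacteria. It has to diffuse in from the surrounding tissue, since no blood passes through these implants. For cells inside a tube, the only route is through the ends, which tissue and immune cells will plug. I would then sonicate those cells out and count them as treatment survivors, although they might hardly have met the drug. The old protocol never had to deal with that.

So I will open the segments lengthwise before inoculating them, and lay each one hollow side down against the tissue. Vehicle mice get the same placement. I will check for flipped or stacked pieces before closing, start dosing on day four, and note position and plugging at harvest.

My readout will be the vehicle mean minus the linezolid mean, using each mouse's average log10 CFU.

I don't know how much opening matters for linezolid, as the evidence is sparse. A pilot including some unopened segments should tell me. Either way, I can only claim activity against biofilm exposed to tissue.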